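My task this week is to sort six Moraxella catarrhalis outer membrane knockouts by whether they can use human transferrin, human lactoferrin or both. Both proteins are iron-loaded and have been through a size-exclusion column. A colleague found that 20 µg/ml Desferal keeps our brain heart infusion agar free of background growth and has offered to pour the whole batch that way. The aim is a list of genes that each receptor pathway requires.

Before accepting that offer, I need to know where cells without a receptor stop growing on each protein. Suppressing the background can take less chelator than that. Transferrin seems to give up some iron to other transporters, although this is inferred, and column purification does not prevent the resulting growth. I could miss a required gene entirely.

I will ask for plates spanning 10–50 µg/ml and run wild type against a tbpA null on transferrin and an lbpA null on lactoferrin. For each protein, I will keep the concentrations giving strong wild-type growth and no growth of the null. Lactoferrin grips iron more tightly, so its range may begin lower.

All six knockouts then go on both proteins at the lowest and highest retained concentrations, with the nulls alongside. Using only the harshest plates would mislead too, since losing an accessory transporter such as CopB can abolish growth there. A knockout that still grows somewhat where the null cannot goes down as a possible indirect contributor, pending double mutants and complementation.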